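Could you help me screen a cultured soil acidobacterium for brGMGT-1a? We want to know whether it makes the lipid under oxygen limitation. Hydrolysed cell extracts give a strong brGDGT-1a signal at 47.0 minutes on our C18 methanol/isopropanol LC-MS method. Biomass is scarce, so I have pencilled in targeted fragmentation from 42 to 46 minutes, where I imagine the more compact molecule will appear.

Move that window before you use any extract. Although bridged isoprenoid tetraethers run early on C18, brGMGT-1a is likely to trail its unbridged partner slightly. Fragment m/z 1019.994 from about 46.5 to 49 minutes, watching for twin maxima near 47.4 and 47.7. Those positions come from limited evidence in marine material, so keep full scans running throughout to catch other candidates. Accept a peak only if its fragments match published brGMGT spectra, with whole-chain loss suppressed. An empty window at 42 to 46 minutes would not show that your bacterium lacks the lipid.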